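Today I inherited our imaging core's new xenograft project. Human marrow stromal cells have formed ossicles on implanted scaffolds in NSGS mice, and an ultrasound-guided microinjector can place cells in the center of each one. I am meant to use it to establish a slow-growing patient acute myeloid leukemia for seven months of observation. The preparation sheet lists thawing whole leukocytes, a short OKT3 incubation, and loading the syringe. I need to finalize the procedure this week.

However accurate the needle is, it deposits the patient's T cells in the niche too. Nothing on this sheet removes them. OKT3 may merely coat them for clearance from the circulation, although that explanation is untested. After local delivery they can expand and cause graft-versus-host disease while a weak leukemia is still getting started. Rehearsing with an aggressive AML could conceal this.

Do I need the injector at all? Intravenous AML reaches mature ossicles about as effectively, with no irradiation, so I do not. Once the implants are 4–8 weeks old, I will treat leukocytes with 1 µg OKT3 per million for 15–30 minutes, skip washing, and deliver 0.4–1.0 million through the tail vein. Should precise placement become necessary, I will physically deplete T cells beforehand.

Experience across laboratories is inconsistent and the data are sparse, so I must test this with our scaffolds. I will follow weight and condition, measure human CD3 and myeloid markers separately in monthly blood, and examine every ossicle at the end.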